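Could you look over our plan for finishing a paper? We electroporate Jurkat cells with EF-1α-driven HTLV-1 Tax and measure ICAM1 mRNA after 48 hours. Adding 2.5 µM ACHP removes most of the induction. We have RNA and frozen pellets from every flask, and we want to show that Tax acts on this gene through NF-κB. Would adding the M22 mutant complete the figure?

The customary next step is to confirm the drug with M22 or dominant-negative IκBα, but all three can mislead in the same direction. Tax needs NF-κB activity for its own stability in T cells, so its protein can dwindle while EF-1α keeps supplying message. ICAM1 might be responding to that shortage.

Start with your pellets, because findings vary between laboratories. Quantify Tax on an unsaturated blot and measure its mRNA in the paired RNA. Equal protein across conditions removes this concern.

Otherwise, build the figure around a Tax dose curve:

1. Dilute wild-type plasmid with empty vector at fixed total DNA, and transfect without inhibitor.
2. At 48 hours, graph ICAM1 fold change against Tax protein.
3. For each ACHP or M22 sample, read off the fold change E predicted by its Tax band.
4. Using its observed fold change O, calculate (O − 1)/(E − 1).

A result far below one supports a role for NF-κB beyond maintaining Tax, whereas a result around one is compatible with depletion alone. If M22 is so scarce that E approaches one, that sample cannot answer your question.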